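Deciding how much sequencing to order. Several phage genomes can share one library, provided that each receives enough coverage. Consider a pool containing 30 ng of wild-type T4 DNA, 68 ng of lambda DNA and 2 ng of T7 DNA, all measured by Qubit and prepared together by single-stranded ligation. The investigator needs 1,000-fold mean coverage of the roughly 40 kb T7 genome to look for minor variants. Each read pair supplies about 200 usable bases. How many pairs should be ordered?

The order depends on T7's share of the library, and that depends on the real amount of everything else in the tube. Taking the labels literally gives T7 2% of the reads and leads to an order that is too small.

The difficulty lies with T4. Its glucosylated, hydroxymethylated DNA appears to read about threefold low on a Qubit. Single-stranded ligation recovers it fairly well, so as a minority component it commonly takes about two to three and a half times its nominal share, with the gain shrinking as its share grows. One should not count on modified DNA dropping out and freeing capacity. Loss on that scale occurs with multiple displacement amplification.

The calculation has four steps.

1. Assign each genome a factor k. On clean stocks, divide the absorbance concentration by the Qubit concentration, then divide by the typical ratio for unmodified DNA. RNA and free nucleotides must be absent because they inflate the result. Here we use the starting values of 3 for T4 and 1 for the others.
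2. Multiply each Qubit mass by k and divide by the total. The weights 90, 68 and 2 sum to 160, giving about 56% T4, 42.5% lambda and 1.25% T7.
3. Find the pairs needed for the target by multiplying coverage by genome length and dividing by usable bases per pair. T7 requires 1,000 × 40,000 / 200, or 200,000 pairs.
4. Divide by the target's corrected share. The order is 200,000 / 0.0125, or 16 million pairs, before the usual allowance for duplicates and filtering.

The uncorrected share would have suggested 10 million pairs, enough for only about 625-fold coverage.

The factor of 3 is approximate and has little replication behind it. Some library penalty against T4 may remain, which would make this order slightly generous. When cost matters, measure k and confirm the shares with a shallow run.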